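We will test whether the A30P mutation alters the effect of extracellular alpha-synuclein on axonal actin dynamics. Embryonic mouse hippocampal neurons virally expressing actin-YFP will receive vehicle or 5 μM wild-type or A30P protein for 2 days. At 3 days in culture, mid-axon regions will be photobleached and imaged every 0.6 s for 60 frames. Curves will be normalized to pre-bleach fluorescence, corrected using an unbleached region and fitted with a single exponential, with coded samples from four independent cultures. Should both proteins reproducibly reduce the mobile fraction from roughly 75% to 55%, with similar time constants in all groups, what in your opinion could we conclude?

I start with what recovers in a bleached stretch of axon. Actin monomers diffuse back quickly, dynamic filaments exchange more slowly, and stable filaments stay dark. Sixty frames at 0.6 s cover 36 seconds, so I read the immobile fraction as actin that doesn't exchange on that timescale. Here it rises from about 25% to 45%.

Could a single exponential misrepresent these mixed pools? It could blur their rates and count slow recovery as immobility. But to manufacture a 20-point difference, the fit would have to miss the curves substantially and differently in treated and control axons. With the same acquisition, correction for imaging bleach and similar time constants, that seems unlikely. A shift toward a much slower pool would itself be a real change in actin dynamics. Looking at the residuals and the measured recovery over the final frames would confirm this without new experiments.

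I also consider whether 5 μM for two days could push both proteins to a maximal effect. That is plausible, and a potency difference could then be hidden. It limits how far I would generalize, but it doesn't undermine the comparison at this exposure, where a mutant that had lost the activity would have resembled vehicle.

I would conclude that extracellular wild-type and A30P alpha-synuclein both reduce the rapidly exchanging share of axonal actin, consistent with a larger stable filament pool, without detectably changing the recovery rate of the share that remains mobile. The A30P mutation neither abolishes nor detectably alters this effect at 5 μM over two days in these young neurons. I would report the confidence interval for the difference between the two proteins to show how large a mutation effect is excluded, and would need a dose series only to claim equal potency.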